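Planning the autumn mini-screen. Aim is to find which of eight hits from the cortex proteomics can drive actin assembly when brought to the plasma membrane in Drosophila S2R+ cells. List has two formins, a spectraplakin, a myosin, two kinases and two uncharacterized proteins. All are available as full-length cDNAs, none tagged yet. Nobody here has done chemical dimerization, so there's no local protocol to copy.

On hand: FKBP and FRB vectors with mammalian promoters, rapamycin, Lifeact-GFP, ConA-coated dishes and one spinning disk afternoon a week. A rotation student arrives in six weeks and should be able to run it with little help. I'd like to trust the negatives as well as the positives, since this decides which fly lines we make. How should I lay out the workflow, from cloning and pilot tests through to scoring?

I'll spend the six weeks validating the assay so the student inherits working constructs. The mammalian promoters need replacing, so weeks one to three go on moving everything into pMT, with pAc5 for the anchor and Lifeact. I'll make BFP-FRB-CAAX and tag each hit with mCherry-FKBP at either end, starting the spectraplakin first and using fragments if necessary.

Weeks three and four are for piloting, with constitutively active Dia as the positive and mCherry-FKBP as the negative. Starting conditions are threefold excess anchor DNA, overnight induction with 100 to 500 µM copper sulfate, an hour on ConA, then five minutes of baseline and thirty in 100 to 500 nM rapamycin, imaging every 30 seconds. If ConA spreading masks the positive, I'll try plain glass. Weeks five and six cover fusion blots, the protocol and an analysis macro.

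I'll also pilot each fusion's recruitment, since actin can hold back a full-length formin, and possibly the myosin or spectraplakin. If one stalls while mCherry-FKBP moves, I'll try releasing it with 500 nM latrunculin A plus 1 µM rapamycin for 15 to 20 minutes, retuning for S2R+ cells. I'll then wash into rapamycin alone and image regrowth immediately, against the same pulse without rapamycin.

The screen itself will use fixed, phalloidin-stained cells at 0, 10 and 30 minutes, saving live imaging for hits and stalled fusions. Each of three independent transfections gets both controls and DMSO, with cortical actin scored blind in at least thirty cells per condition.

A negative counts only if the fusion is intact, recruits in both orientations and fails while Dia works. Full-length formins, myosin and kinases may be autoinhibited, so I'll test activated versions before ruling out their fly lines.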